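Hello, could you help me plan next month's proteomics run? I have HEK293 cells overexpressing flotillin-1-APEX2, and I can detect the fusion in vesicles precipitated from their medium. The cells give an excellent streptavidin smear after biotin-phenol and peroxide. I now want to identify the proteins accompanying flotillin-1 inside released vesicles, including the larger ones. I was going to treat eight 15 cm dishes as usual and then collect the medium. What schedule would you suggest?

The change that matters most is to collect and pellet the vesicles before labelling. If you treat the dishes, expect your familiar cell smear and a nearly empty vesicle lane, which subsequent concentration will not restore. High dilution may be responsible, though peroxide consumption and radical quenching have not been excluded.

1. Grow the cells for about 48 hours with vesicle-depleted serum. Collect the medium while it is still reagent-free, and label the monolayers on their own.
2. Centrifuge the medium for 10 minutes at 300 × g, then for 20 minutes at 2,000 × g. Skip the 10,000 × g spin to keep your larger vesicles.
3. Ultrafilter to about a tenth of the volume. Divide it into sample and control portions, and pellet each by polymer precipitation.
4. Overlay the intact sample pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Withhold peroxide from the control. Take great care to leave the pellets in place whenever you change solutions.
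5. Quench and wash using 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA with the same quenchers.
6. Probe roughly 25 µg per lane with streptavidin-HRP. Proceed only if the sample smear is clearly stronger than the control.
7. Confirm that the fusion, Alix and CD81 are present and calnexin is absent. If the fusion is weak, look for pellet loss and start with more medium.
8. Capture on streptavidin beads, aiming for a strong eluate and faint flow-through. Submit an unlabelled pellet's pulldown for mass spectrometry too, because polymer collects contaminants.

Read your hits as possibly co-packaged proteins. The labelling radius of about 20 nm spans much of a small vesicle, so it cannot demonstrate binding.

Pilot this through step 7 before booking the run. The supporting evidence is qualitative and narrow, no minimum vesicle concentration is known, and serum-free medium, concentrated suspensions and ultracentrifuged pellets remain untested.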